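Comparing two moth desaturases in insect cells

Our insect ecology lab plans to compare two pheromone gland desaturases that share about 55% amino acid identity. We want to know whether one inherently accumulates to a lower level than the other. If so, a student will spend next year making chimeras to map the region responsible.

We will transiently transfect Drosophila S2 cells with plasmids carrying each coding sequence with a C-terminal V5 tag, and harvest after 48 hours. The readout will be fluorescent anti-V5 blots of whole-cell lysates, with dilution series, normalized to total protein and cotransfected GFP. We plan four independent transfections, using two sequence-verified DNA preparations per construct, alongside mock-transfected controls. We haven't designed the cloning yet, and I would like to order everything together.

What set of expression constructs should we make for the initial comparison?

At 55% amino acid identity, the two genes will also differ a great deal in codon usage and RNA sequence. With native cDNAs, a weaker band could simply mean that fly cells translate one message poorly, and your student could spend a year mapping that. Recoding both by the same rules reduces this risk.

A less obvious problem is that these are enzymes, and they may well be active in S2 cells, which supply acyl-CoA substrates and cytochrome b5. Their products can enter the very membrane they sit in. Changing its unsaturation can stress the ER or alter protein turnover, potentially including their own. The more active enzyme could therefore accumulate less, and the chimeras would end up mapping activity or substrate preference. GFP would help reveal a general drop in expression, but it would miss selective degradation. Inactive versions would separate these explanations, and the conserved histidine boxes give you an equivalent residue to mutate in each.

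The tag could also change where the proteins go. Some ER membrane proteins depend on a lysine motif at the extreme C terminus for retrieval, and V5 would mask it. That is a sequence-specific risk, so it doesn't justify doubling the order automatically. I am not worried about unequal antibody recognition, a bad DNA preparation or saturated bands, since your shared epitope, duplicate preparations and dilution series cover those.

What none of those controls asks is whether the gap would survive a change of plasmid. A vector's 5′ untranslated region and the coding sequence fold as one message, so the same leader may suit one gene and impair the translation or stability of the other. Such an effect would repeat in every transfection, and a point mutant would almost certainly share it. Chimeras could even map it convincingly.

I would therefore make four constructs by putting each recoded desaturase into two S2 expression vectors with clearly different sequences between the transcription start and the start codon. Keep the coding sequences, Kozak context and V5 tag the same across vectors, and inspect the protein ends for a retrieval motif before fixing the tag position. The inactive mutants can wait until there is a robust difference to explain.

Transfect the four in parallel and compare the ratio of the two desaturases between vectors. A ratio that holds makes an inherent difference more credible. If it moves towards one in either vector, hold off on the chimeras.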